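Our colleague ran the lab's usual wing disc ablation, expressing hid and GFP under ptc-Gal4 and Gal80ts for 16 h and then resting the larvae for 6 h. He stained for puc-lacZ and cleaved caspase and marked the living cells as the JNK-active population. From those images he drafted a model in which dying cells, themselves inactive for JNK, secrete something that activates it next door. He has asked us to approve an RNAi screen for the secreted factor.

The screen should wait, because the pattern behind it is what this schedule tends to produce even when both populations activate JNK. Sixteen hours of Hid pushes dying cells to a stage at which little reporter remains. Survivors keep theirs and look like the sole responders.

He should first redo the map with larvae grown at 18 °C, warmed to 30 °C for 6 h, cooled again, and dissected 12 h after warming began. He should include discs fixed at hour 6 and siblings without hid given the same shifts. The hour 6 discs will probably show caspase with little reporter, which is why simply dissecting early is no remedy. By hour 12, dying cells should be labeled along with survivors. The window is approximate, so if killing remains extensive and only survivors stain, he should trim the pulse further.

He should also locate the labeled survivors relative to GFP. Those within the domain expressed Hid themselves and may need no outside signal. The present images do not establish that there is a secreted factor to find.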